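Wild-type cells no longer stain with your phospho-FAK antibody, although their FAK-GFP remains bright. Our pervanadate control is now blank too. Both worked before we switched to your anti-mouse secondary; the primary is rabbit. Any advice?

The secondary is almost certainly the problem, because an anti-mouse antibody won't recognise your rabbit primary. That explains why even the pervanadate control is blank, while FAK-GFP, which fluoresces on its own, stays bright.

Go back to your previous secondary, or use a cross-adsorbed goat or donkey anti-rabbit IgG at about 1:500 for an hour at room temperature. Choose Alexa Fluor 568 or 647 to keep the signal separate from GFP, and leave the primary dilution and fixation as they were.

You can probably rescue the blank samples, since the primary should still be bound. If they're mounted, soak the coverslips off in TBS, wash three times, block for 30 minutes in 3% BSA and add the anti-rabbit. Try a pervanadate coverslip first as the quickest test, but use freshly stained samples for any quantification.

On the next run, include untreated, pervanadate and no-primary coverslips. You should see phospho-FAK overlapping GFP at focal adhesions, a stronger signal with pervanadate and little without primary. If fresh samples are still blank, check that the laser and filters match the dye, then try a new aliquot of primary with pervanadate made just before use.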